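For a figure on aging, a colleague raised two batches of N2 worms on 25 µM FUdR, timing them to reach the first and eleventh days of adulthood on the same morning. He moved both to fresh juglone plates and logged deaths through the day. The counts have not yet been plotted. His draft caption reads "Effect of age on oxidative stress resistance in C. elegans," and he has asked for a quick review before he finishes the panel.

Add the intervening ages before drawing any conclusion. Juglone resistance can be lowest on day 1, crest around day 3, and then fall without returning to its starting level by day 12. These two batches could straddle that crest, making aging look harmless or even beneficial.

Rerun with staggered cohorts at days 1, 3, 5, 8 and 12, recording hours since the final molt. Expose them together on one fresh plate batch and score hourly, with at least three biological replicates of twenty worms per age. Report the decline from whichever age survives best.

The caption also claims more than one chemical can show. Add 2–4 mM paraquat, scored daily, and 37°C heat on plates. A reversal seen only with juglone should be labeled assay-specific. Keep the FUdR, but repeat the early juglone and heat groups without it.

Avoid attributing poor day 1 survival to greater uptake, which is untested, because defenses may really strengthen in early adulthood. Not every lab sees an early rise, so a pilot should establish whether ours does.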